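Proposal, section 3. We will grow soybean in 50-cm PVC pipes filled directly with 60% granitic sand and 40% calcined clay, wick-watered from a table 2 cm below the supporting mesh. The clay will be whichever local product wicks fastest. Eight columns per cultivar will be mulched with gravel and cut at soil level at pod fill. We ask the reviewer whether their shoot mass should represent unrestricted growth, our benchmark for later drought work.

Review. This design keeps the parts of an established method that bear visibly on the measurement, and drops one that seems to serve only a step you won't perform. But a component can matter for reasons unrelated to its obvious job. If every unit lacks it, any harm is shared, and nothing within the experiment stands out as abnormal.

The missing part is the sleeve normally used to slide roots out. In this system, soybean in bare PVC has grown stunted and shallow-rooted even with ample water. Nobody knows why, and I can't give you a size, but I would expect your benchmark to be too low. Later drought treatments would then be judged against plants that were already struggling.

Please line every rooting pipe with polyethylene tubing, although you are harvesting only shoots. Leave the bottom open so that the mix touches the mesh, and tap the pipe as you fill it. Include the border pots, since undersized borders cast less shade. Also change how you select the clay. A product can wick well and still cause necrotic leaf spots and early death, so grow soybean to maturity in your candidate, in lined pipes, before buying in bulk.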